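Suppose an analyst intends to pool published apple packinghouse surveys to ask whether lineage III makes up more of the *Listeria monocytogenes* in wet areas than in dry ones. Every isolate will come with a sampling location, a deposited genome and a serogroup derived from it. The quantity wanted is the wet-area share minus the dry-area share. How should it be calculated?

Begin with how isolates get their labels. Lineage III strains that carry ORF2819 can type as IIb, and reading IIb as lineage I removes them from the count. If p is the true lineage III share and m the fraction of it typing as IIb, the apparent share is p(1 − m).

The wet-minus-dry difference is therefore shifted by p(dry)m(dry) − p(wet)m(wet), which serogroups alone cannot reveal. Place all the deposited genomes in one core-genome tree with references from the four lineages, and calculate both shares from its branches.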